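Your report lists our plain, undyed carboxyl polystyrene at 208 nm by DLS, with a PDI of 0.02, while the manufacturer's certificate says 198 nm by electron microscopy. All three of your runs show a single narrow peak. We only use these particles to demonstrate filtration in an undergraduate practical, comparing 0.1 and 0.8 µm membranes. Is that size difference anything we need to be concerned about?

No, those results agree well, and a 10 nm difference is normal for these two methods. Electron microscopy measures dry particles, whereas DLS measures their effective size as they diffuse in water and gives extra weight to the larger ones, so it usually reads slightly higher. A PDI of 0.02 and a single narrow peak in all three runs indicate a uniform, well-dispersed suspension.

At either size, the particles are about twice the rating of the 0.1 µm membrane and a quarter that of the 0.8 µm one. Your students should see a clear filtrate from the first and a cloudy one from the second, so you can call them 0.2 µm particles in the handout and run the practical as planned.

On the day, dilute the suspension until it is just visibly milky, which keeps the finer membrane from clogging too quickly. The filtrates are easiest to compare against a dark background with a torch shone from the side.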